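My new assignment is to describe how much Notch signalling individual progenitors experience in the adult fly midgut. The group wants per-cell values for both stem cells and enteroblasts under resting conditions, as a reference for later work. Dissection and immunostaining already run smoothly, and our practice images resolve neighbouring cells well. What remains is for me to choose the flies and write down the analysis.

Most people would reach for Su(H)GBE-lacZ. It shows enteroblasts clearly, but it misses the low baseline activity of stem cells, so I would wrongly record them as inactive. Exposing for longer is unlikely to rescue that. My most important decision is to use E(spl)mβ-lacZ, which generally gives a faint stem cell signal alongside a much stronger enteroblast one. I cannot substitute just any relative, since m8 also oscillates independently of Notch.

First, I will raise reporter flies, reporter-free flies, and reporter flies with Notch RNAi under Dl-Gal4 and temperature-sensitive Gal80. Adults will go from 18°C to 29°C for up to a week, with controls matched for temperature and reporter copy number.

Second, I will stain for Delta, β-galactosidase and DNA. Small Delta-positive cells count as stem cells, and their Delta-negative progenitor neighbours as enteroblasts, ideally confirmed with an esg GFP marker. Both express the reporter, so it cannot define identity.

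Third, I will use pilot guts to find settings that lift stem cells above reporter-free background. If enteroblasts saturate, I will add a lower exposure and cross-calibrate the two.

Fourth, I will erode each three-dimensional cell mask to limit spillover. Corrected intensity is the mean within that mask minus the median of matching reporter-free cells.

Fifth, I will plot continuous values beside the controls, because a cutoff suited to enteroblasts would discard the stem cells.

Before trusting the faint signal, I need to see Notch RNAi bring it close to background. Knockdown also produces stem-like clusters and eliminates bright enteroblasts, so lost spillover could mimic that drop. I will therefore look for signal in normal stem cells with no bright neighbour.

Support for the reporter is qualitative, and I must validate this analysis on my images. Stable β-galactosidase records accumulated transcription, and I will claim neither linearity nor a numerical activity ratio between the cell types.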